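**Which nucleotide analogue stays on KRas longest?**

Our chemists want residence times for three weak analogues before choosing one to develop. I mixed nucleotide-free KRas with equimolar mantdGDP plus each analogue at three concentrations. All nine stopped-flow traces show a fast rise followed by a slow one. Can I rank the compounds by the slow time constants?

All nine traces contain analogue, so none shows what KRas does alone. Fits suggest that roughly a quarter can start out unable to bind, and its slow conversion could exaggerate your residence times.

Record an equally long probe-only trace from that preparation and fit one-step binding numerically. If fluorescence rises beyond the predicted tail, add a reversible non-binding ⇌ competent step, initially at equilibrium, to the two binding reactions. Fit control and competition traces together, then rank by 1/koff. Where conversion and replacement have similar rates, confirm by displacing prebound analogue with saturating probe.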